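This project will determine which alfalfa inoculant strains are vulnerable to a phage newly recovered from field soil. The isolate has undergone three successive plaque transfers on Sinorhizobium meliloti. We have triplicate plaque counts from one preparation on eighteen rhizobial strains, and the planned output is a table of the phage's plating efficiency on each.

Each count arises from all phages in the preparation that can plaque on that strain. Because three transfers may retain two unrelated phages, we will attribute efficiencies to the preparation until it is verified. We will review all well-covered contigs from its de novo assembly and screen electron micrographs for distinct particle classes. If two of each appear, tentative pairing will use tail A / tail B ≈ tape measure gene length A / gene length B, provided the tails differ clearly beyond scatter. Genome-specific PCR of plaques, controlled with uninfected lawns, will assign hosts.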